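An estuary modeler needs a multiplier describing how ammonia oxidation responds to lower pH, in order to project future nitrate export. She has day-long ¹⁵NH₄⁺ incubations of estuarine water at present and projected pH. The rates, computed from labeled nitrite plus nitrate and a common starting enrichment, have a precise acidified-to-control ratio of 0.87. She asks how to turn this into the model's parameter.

Labeled product equals oxidation rate × duration × mean F, where F is ammonium's ¹⁵N fraction, which falls as organisms regenerate unlabeled ammonium. Taking the ratio between treatments and rearranging gives:

Multiplier = 0.87 × (control mean F / acidified mean F).

If acidification lowered mean F by 13%, the multiplier is 1, and the projected pH effect disappears, however precise the data. She should repeat the incubations, measure F throughout, and insert its time averages, or obtain the ratio from parallel ¹⁵NO₂⁻ dilution. Meanwhile, her projections should include a no-effect case.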